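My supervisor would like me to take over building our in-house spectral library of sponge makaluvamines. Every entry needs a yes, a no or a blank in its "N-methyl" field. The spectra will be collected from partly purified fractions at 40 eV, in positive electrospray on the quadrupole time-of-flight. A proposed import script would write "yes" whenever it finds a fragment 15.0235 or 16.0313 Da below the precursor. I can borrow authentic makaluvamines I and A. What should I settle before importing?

The script never asks what the precursor's formula is. It looks only for departing •CH₃ or CH₄, and makaluvamine I loses both under our conditions despite being methyl-free. It would get a "yes", and everyone searching the library would inherit the error.

I'll borrow the two standards first. With the instrument calibrated and its mass offset measured on known compounds, I'll record I and the N-methyl compound A using the library method. For I, the peaks to find are m/z 173.058 and 172.051. Losing NH or •NH₂ would give 173.071 or 172.063 instead, so my mass error has to be comfortably below that spacing of about 0.012.

Then I'll rewrite the rule to demand a precursor formula and a reference-spectrum match together. An ion at 188.0818 matching I gets "no". An ion at 202.0975 matching A gets "yes". Mass alone won't do, since an extra CH₂ need not sit on nitrogen.

All the peaks can stay in the stored spectra. Where methyl loss is the entire case, I'll leave the field blank.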